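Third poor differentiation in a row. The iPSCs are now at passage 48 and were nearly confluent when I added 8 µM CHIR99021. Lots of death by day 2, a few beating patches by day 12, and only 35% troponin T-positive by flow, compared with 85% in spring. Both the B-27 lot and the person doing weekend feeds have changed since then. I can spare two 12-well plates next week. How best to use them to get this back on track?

Most likely, 8 µM CHIR no longer suits the cells at that density. I'd use one plate to retune it and the other to test the cells and B-27. Thaw an early vial today, since it needs about two passages to recover.

1. On plate one, seed the current cells to reach roughly 60, 75 and 90% confluence on day 0, and test each at 4, 6, 8 and 10 µM CHIR. Use fresh stock and your usual exposure time.
2. On plate two, compare early and current passages in the current and another B-27 lot (ideally spring's), each at 4, 6 and 8 µM and about 80% confluence. Delay this plate if the thaw isn't ready.

Start CHIR on Monday so that the critical changes fall on weekdays, and do them yourself at consistent times. Check that the new B-27 is the minus-insulin version if your protocol requires it. Weekend feeds only explain day 2 death if they fall before then, but go over volumes and timing together.

Score survival on day 2 and troponin T around day 12, then repeat the winner, since these are single wells. If one B-27 lot wins, reserve more. If only early cells work, switch to them and karyotype your bank. If everything fails, test for mycoplasma, check pluripotency and replace the Wnt inhibitor.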